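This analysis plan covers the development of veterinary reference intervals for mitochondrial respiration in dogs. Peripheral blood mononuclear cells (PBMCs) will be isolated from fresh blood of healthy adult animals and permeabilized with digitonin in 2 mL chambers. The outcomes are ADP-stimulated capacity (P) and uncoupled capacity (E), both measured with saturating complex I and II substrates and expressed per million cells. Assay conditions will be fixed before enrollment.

The digitonin dose will be selected by comparing E and P in complete runs. In human PBMCs, conventional titration with rotenone, succinate and ADP is biphasic, and the dose at its peak drives E below P. The same error here would bias the intervals downward. The evidence comes from one laboratory's work on human cells, so our pilot must check that it transfers to dogs.

1. Chambers will contain at least 5 million cells/mL. Pilot and reference samples will share the same delay, under 24 hours, because stored cells are more sensitive to digitonin.
2. Titration will serve only to bracket doses below the peak. Separate chambers will receive single doses, provisionally 2, 3, 4, 5 and 6 µg/million cells.
3. Digitonin will go in with pyruvate and malate. About 15 minutes later, ADP, glutamate and succinate will be added to give P.
4. FCCP will be titrated in small steps to give E. Oligomycin will be omitted because it can lower E.
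5. Respiration remaining after rotenone and antimycin A will be subtracted from both.
6. We will plot both capacities against dose and select the dose with E/P closest to 1 among those where both remain high.

E above P will suggest incomplete permeabilization, which excludes ADP but admits FCCP. E below P will suggest excess digitonin, once FCCP overshoot is ruled out. Any dose that reduces both rates relative to lower doses will be rejected regardless of the ratio.

If E stays above P across doses where P has plateaued, phosphorylation may truly limit canine cells, and we will not add detergent to force equality. Otherwise, reference runs with E/P or P/E below 0.8 will be flagged and all exclusions reported. Calibration will be repeated for every digitonin lot.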